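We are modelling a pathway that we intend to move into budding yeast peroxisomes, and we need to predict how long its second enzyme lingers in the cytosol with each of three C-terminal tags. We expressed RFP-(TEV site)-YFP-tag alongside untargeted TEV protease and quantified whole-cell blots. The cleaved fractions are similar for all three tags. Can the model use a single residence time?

The protease is free, and its substrate enters an organelle that accepts folded proteins with partners attached. TEV can therefore probably ride in and cut there, although this has not been shown directly.

Let f = k_import/(k_import + k_cut) be the fraction imported before cleavage, and q the share of those molecules cut afterwards. The blot's cleaved fraction is (1 − f) + fq. As q approaches one, f drops out, so matching bands can conceal a tenfold difference.

Location does not depend on q. RFP severed early stays cytosolic, while RFP severed late stays peroxisomal. If peroxisomes occupy a fraction v of the cell, the ratio of peroxisomal to cytosolic brightness is B = (f/v)/[(1 − f)/(1 − v)]. Rearranging gives f = Bv/(Bv + 1 − v).

Take confocal images at matched reporter expression and one protease level that leaves both RFP pools measurable. Outline peroxisomes with YFP, obtain B from background-corrected mean RFP intensities, and use v ≈ 0.0085. Residence time, 1/k_import, is proportional to (1 − f)/f. Give each tag its own approximate relative value, merging them only if these agree.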